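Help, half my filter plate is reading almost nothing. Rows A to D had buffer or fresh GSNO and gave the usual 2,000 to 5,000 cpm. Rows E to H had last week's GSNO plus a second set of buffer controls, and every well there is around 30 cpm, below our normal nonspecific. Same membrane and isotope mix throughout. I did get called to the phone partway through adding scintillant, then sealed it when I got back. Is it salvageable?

Very likely, yes. Rows E to H probably never got scintillant. Their buffer controls failed too, which clears the old GSNO, and 30 cpm looks like counter background. The radioactivity should still be on the filters.

Check whether those wells look dry, then peel off the seal and add your usual volume to the empty ones. Reseal, wait your normal soak time or at least an hour or two, and recount the whole plate. If the two sets of buffer controls agree, use the data.

If scintillant is already there, check that the counting protocol covers those rows and recount with the plate rotated, if it fits. If the same wells stay at background, they probably missed isotope or harvesting and need repeating, but A to D remain usable.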